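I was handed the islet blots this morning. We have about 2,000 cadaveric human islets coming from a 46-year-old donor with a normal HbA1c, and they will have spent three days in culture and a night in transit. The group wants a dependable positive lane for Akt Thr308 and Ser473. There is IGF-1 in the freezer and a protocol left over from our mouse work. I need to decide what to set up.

Those days in culture and transit matter more than the HbA1c. Stressed islets may keep mTOR/S6K1 switched on, which suppresses IRS proteins and leaves Akt barely responsive to insulin or IGF-1. That block sits below the receptor, so I cannot count on extra ligand or the mouse protocol. I need to ease the feedback while I stimulate.

I'll rest the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose, then pick 150 into 1 mL per condition. They'll get vehicle, 100 ng/mL IGF-1, the mTOR-lowering sensitizer MSDC-0160, or both, for 90 minutes at 37°C. I'll try the sensitizer at 10, 20 and 50 µM. After a cold wash, I'll sonicate with phosphatase and protease inhibitors.

My positive lane will be the lowest-dose combination whose phospho/total Akt beats both vehicle and IGF-1 at each site. Phospho-S6 should drop too.

This doesn't hold in every lab's hands, so I'll also test a short IGF-1 pulse after starvation. If that proves dependable, I can skip the drug.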